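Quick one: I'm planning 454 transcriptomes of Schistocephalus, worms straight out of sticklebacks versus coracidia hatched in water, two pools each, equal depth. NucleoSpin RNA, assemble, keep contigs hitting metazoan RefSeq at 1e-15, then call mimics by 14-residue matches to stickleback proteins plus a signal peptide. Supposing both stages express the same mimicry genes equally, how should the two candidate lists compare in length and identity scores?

I start with what enters the tube. Coracidia have never touched a fish, whereas dissected worms carry adherent leukocytes, nucleated red cells and scraps of host tissue. NucleoSpin recovers that RNA too, and its reads assemble into separate fish contigs. Those pass the metazoan filter easily, while some divergent worm genes are lost. Secreted fish proteins then match stickleback perfectly and have real signal peptides, so nothing removes them.

Would there be enough to matter? These large worms lift out fairly cleanly, but as a rough illustration, 0.1% of 500,000 reads is 500 reads, enough to assemble several abundant host transcripts. Your screen would strongly enrich for them. Conserved worm proteins will also pass, but should add a broadly similar background to both lists.

I therefore expect the fish-derived list to be longer and to score higher, with an excess at or near 100% identity, despite equal mimic expression. Wash the worms, map reads competitively against stickleback and worm sequences, and discard contigs nearly identical to fish at the nucleotide level, especially across untranslated regions. Confirm survivors in coracidial genomic DNA. The lists should then look much more alike.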